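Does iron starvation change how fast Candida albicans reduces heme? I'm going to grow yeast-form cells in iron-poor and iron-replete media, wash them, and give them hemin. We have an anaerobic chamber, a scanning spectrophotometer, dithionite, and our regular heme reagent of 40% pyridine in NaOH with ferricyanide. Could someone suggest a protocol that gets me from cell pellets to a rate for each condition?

**Best answer:** Make a 10% pyridine reagent for the pellets. Extracting C. albicans with 40% makes the ferrous peak at 557 nm increase over time, so you overestimate reduction, and unequal handling times could pass for an iron effect. At 10–20%, the reading holds fairly constant.

1. On the day, prepare 10% and 40% pyridine, both in 0.2 M NaOH. Omit ferricyanide, which would oxidize the heme you want to measure. Deoxygenate for 1–2 hours.
2. Do the handling in your chamber. Even a minute's exposure to air costs you signal.
3. For each time point, incubate 5–10 OD600 units of washed cells with 5 µM hemin in 500 µL of degassed phosphate-buffered saline (PBS) at 30 °C. Match cell amounts between conditions, and sample from time zero through several hours.
4. Centrifuge and discard the liquid. Most of the heme will be in the pellet.
5. Resuspend in 600 µL of the 10% reagent. A contact time of 1–2 minutes is workable, though it hasn't been shown to be optimal. Spin at full speed.
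6. Transfer 500 µL of supernatant to a new tube. Add 125 µL of PBS and 375 µL of the 40% reagent, which brings pyridine to 20% with the cells already gone.
7. Seal 900 µL in a cuvette before taking it out of the chamber. Scan 500–600 nm four times within 15 minutes.
8. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and scan again.
9. Correct for blank and baseline, then calculate percent reduced as 100 × A557 before dithionite / A557 after.

Don't be surprised if as much as a fifth reads as reduced at time zero. Your rate is the slope of percent reduced against incubation time, so fit one for each culture and compare the starved slopes with the replete ones.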